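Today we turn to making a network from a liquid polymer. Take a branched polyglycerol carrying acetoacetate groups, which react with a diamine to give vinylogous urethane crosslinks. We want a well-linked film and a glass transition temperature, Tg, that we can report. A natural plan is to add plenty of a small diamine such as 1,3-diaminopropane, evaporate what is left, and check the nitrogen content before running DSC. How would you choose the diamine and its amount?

The words to notice are "plenty" and "1,3-diaminopropane". In THF-cast films of 3 kg/mol branched polyglycerol that is 83% acetoacetylated, this diamine gives a Tg that peaks near stoichiometry and falls at 2.4 or more amine groups per acetoacetate. Stripping off the excess does not undo the fall. Nitrogen remains near one per acetoacetate all the way down, so elemental analysis cannot tell you that crosslinking is complete.

One possible reason is that a diamine attached at one end closes onto its own enamine, making a six-membered ring instead of a bridge. Another is that heating with the excess cleaves esters or leaves acetoacetates unlinked.

Either way, two remedies work. You can use 2,2′-(ethylenedioxy)bis(ethylamine), called EDO, or Jeffamine D230. These longer diamines give a plateau, roughly 50 to 70 °C below the diaminopropane maximum. Or you can hold diaminopropane near 1.2 amine groups per acetoacetate and get that maximum, although reprocessability at this feed is unproven.

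At the bench, first dissolve 83 mg of the polymer in 9.6 mL of THF, which makes 0.05 M acetoacetate.

Second, add 1.2 amine groups per acetoacetate. Each molecule has two ends, so that means 0.6 diamine molecules per acetoacetate. For diaminopropane, use 24 µL in 288 µL of THF.

Third, cast in a 5 cm Teflon dish, evaporate overnight at room temperature, and cure under vacuum for 1 hour at 85 °C.

Fourth, strip EDO or diaminopropane under vacuum at 150 °C for 15–60 minutes. Jeffamine is removed by Soxhlet extraction with ethanol.

Finally, read Tg from the second DSC heating at 10 °C/min, and take an infrared spectrum. Expect enamine bands at 1649 and 1597 cm⁻¹, without the bands at 1739 and 1238 cm⁻¹ that come with excess diaminopropane.

Our film has no need for an especially high Tg, so we will make it with EDO at 1.2 amine groups per acetoacetate.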